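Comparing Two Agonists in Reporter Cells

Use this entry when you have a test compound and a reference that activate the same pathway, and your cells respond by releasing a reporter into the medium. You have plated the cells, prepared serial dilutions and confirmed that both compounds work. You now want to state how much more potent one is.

People usually divide EC50 values from one reading, but that ratio can move severalfold or far more as reporter accumulates.

1. Collect full curves early and late, because slower agonists can keep gaining potency.
2. Compare EC50(early)/EC50(late) between compounds in independent repeats, because unequal shifts change the ratio. Add times if they differ.
3. Track an upstream marker at each EC80, defined at a recorded time, so that onset is compared at equal effect.
4. State each ratio's time, because evidence is too sparse to predict other times.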